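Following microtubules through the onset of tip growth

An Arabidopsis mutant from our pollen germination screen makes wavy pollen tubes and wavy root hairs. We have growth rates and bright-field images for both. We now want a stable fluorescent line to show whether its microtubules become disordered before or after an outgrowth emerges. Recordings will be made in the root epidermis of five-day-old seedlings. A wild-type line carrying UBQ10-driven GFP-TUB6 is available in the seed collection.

How well tagged tubulin shows microtubules depends on the cell type. In Arabidopsis pollen grains it stays largely diffuse, even with pollen isoforms under native promoters in their own mutants, and EB1 fusions also fail. Movies that include grains therefore call for a moderately expressed, N-terminally tagged MAP4 microtubule-binding domain, as in LAT52::mCherry-MBD. These recordings are in root epidermis, a somatic tissue where tagged tubulin works, so use the GFP-TUB6 stock.

1. **Inspect a few stock seedlings.** Look for clear cortical filaments in hair-forming cells. Marker results are mixed across labs, and a quick look confirms that this stock performs on our microscope.

2. **Cross the reporter into the mutant.** Recover mutant and wild-type siblings homozygous for the reporter, so that both genotypes carry the same insertion.

3. **Compare each genotype with its unlabelled counterpart.** Check root length, hair shape and twisting, because tubulin fusions can sometimes affect growth.

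4. **Grow seedlings in coverslip-bottomed chambers under a thin layer of medium.** This avoids transferring roots, which can damage hairs and interrupt their growth.

5. **Start recording cells before they bulge.** Collect shallow stacks through the outer cortex at low laser power, and continue through hair elongation. An early start is needed to establish the order of events.

6. **Treat a spare seedling with oryzalin alongside a solvent control.** Loss of filaments confirms that the structures are microtubules.

7. **Measure filament orientation against time from bulge emergence.** Use identical settings for both genotypes, and treat seedlings as the replicates, since hairs on one root are not independent. Report the first stage at which the mutant departs from its wild-type siblings.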